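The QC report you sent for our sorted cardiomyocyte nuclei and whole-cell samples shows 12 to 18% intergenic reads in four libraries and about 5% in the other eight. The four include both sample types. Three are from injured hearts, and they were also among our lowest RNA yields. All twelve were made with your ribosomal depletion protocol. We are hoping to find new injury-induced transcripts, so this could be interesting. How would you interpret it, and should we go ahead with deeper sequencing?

My best bet is residual genomic DNA, and I'd hold off on deeper sequencing until we've checked. Ribosomal depletion lets DNA through into the library, and a small carryover counts for more when RNA yield is low. Nuclei do contain more unannotated RNA, but that wouldn't explain the affected whole-cell samples. Three injured hearts out of four is weak evidence for biology, especially when injury and low yield go together.

The existing data should settle it. Compare the four with the other eight across gene deserts and silent loci such as olfactory receptor clusters. DNA gives a thin, even scatter of unspliced reads, equally on both strands in a stranded library. Real transcripts form discrete blocks on one strand, often with splice junctions, and recur between replicates. Readthrough, which stress can induce, continues downstream of active genes on the same strand. If the reads instead pile up at a few repeats, check for leftover rRNA, and look at duplication too, since low input can exaggerate these pileups.

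At the bench, run qPCR without reverse transcriptase on leftover RNA from all twelve, even if the extraction included DNase. Use both an intergenic amplicon and a multicopy repeat, which picks up traces that a single-copy assay misses. Earlier signal in those four at equal RNA input would confirm DNA.

If so, treat the RNA with DNase in solution, typically for 20 to 30 minutes at 37 °C, and clean it up on a small column. Some DNA can survive this, so repeat the check before remaking the libraries. Ideally, redo all twelve so that treatment isn't confounded with injury. If no RNA remains, the current libraries can still serve for well-expressed annotated genes, with intergenic background as a covariate, but discovery should rest on the clean eight or new sorts. For new sorts, I'd use a kit with a DNA removal column, such as RNeasy Plus Micro, and check it first at your input, especially with nuclei.

If the signal proves discrete and strand-specific, go deeper, at around 50 to 100 million read pairs per sample. Require candidates to appear in several injured hearts, and be strictest with single-exon ones, which DNA mimics most easily.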